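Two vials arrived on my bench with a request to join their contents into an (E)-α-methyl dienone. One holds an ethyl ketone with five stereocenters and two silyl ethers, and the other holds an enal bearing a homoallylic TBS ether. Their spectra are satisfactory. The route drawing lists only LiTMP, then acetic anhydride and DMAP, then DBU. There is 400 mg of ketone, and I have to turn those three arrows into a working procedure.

My instinct is to concentrate on the last arrow, since that is where the alkene forms. But I cannot assume that E1cB elimination will deliver the stable isomer from whatever adducts I make. Letting this kind of ketone warm above −30 °C with LiTMP can cost about a quarter of the product as Z. Perhaps the enolate geometry or aggregation changes, though that is unproven. My most important piece of equipment is therefore an internal thermometer.

First, I will cool the ketone, about 0.05 M in THF, to −78 °C, drip in 2 equivalents of LiTMP and wait 30 minutes. I will bring it to −50 °C, and no higher, for 20 minutes, which should suffice for full conversion.

Next, I will go back to −78 °C and introduce 1.5 equivalents of enal. Two hours later I will quench with aqueous bicarbonate, run a column and combine the diastereomers.

The acetylation takes 4 equivalents of acetic anhydride and 5 of DMAP in THF for 30 minutes at 0 °C, followed by pH 7 buffer and purification. The acetates then get 35 equivalents of DBU in THF overnight at room temperature, and another pH 7 quench.

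Before the final column, I will integrate the β-vinyl resonances, looking for E downfield near δ 7.0. An NOE between the α-methyl and the γ-proton will confirm it. I am hoping for 60–65% overall. The silyl groups can stay, since a homoallylic benzoate could eliminate to a triene and remote acetates or carbonates on the ketone could cause degradation.

If the enolate overshoots −30 °C, I will separate isomers or start again, without expecting extra DBU to rescue it. The size of that penalty is uncertain for enals, so I will begin with small cold and warm runs and judge both at the dienone stage.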